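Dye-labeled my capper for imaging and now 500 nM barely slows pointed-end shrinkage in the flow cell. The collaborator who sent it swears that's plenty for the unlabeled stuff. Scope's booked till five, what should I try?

Run 500 nM unlabeled capper now, if you have any, with the same actin and imaging buffer. My best bet is that labeling damaged the protein or left you with less than you think. Ideally, record buffer alone, labeled protein and then unlabeled protein on the same filaments, for about five to ten minutes each.

If the unlabeled protein works, try these in order:

- Spin the labeled stock hard for ten minutes and measure the supernatant, correcting A280 for the dye. Dye absorbance and aggregates both inflate the concentration. If it's low, adjust and rerun.
- Try 2 µM labeled protein, with its laser off. Capping at the higher dose suggests reduced affinity or a small active fraction, though leftover unlabeled molecules could be doing the work.
- Repeat 500 nM with that laser off and fewer actin frames. If capping returns, it's photodamage, so lower the power and use fresh oxygen scavenger.

If the unlabeled protein fails too, or you have none, check the assay:

- Ask your collaborator now whether 500 nM was for shrinking or growing ends, at what salt, and with or without tropomyosin. Each can change the dose considerably. Some cappers block growth at nanomolar doses but need micromolar to slow shrinkage, so compare pointed-end growth in 2 µM actin with and without 500 nM labeled protein. If growth stops, it still caps.
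- The tubing and glass may be soaking up protein. Block with 1% BSA, keep about 1 mg/ml in the buffer, and flush through at least five chamber volumes.
- Confirm you're watching pointed ends. A brief pulse of 1 µM actin will identify free barbed ends by their fast growth.

If the labeled protein still isn't working an hour before you finish, spend the remaining time on an unlabeled titration into the micromolar range. Shrinkage rates give a half-inhibitory concentration, which may be well above the Kd. If the unlabeled protein does better, relabel at no more than one dye per protein, away from the binding surface, and carry a mock-labeled sample along to separate dye effects from handling damage.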